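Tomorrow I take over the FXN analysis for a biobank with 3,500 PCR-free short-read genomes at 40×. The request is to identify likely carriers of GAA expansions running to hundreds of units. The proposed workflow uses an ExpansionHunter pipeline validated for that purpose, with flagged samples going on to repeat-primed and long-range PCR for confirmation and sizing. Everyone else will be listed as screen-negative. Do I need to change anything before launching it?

The thing to consider at FXN is how its longer normal alleles behave. Short-read callers can give them the wrong length, and HipSTR often leaves them out, making carriers look homozygous for a short allele. If I were comparing normal lengths between haplotypes to within a few units, I would want long-read amplicons from every participant.

This request concerns expansions of hundreds of units, though. Whether a normal allele has nine units or twenty-four, its owner belongs in the same screen-negative group, and I won't be reporting that count. Short reads are appropriate for finding large expansions when the caller is validated for the task and flagged samples get follow-up sizing. The workflow already provides both.

Sequencing amplicons across the whole biobank would spend DNA, money and time refining numbers that nobody will use. I'll launch the pipeline with its validated settings and normal quality checks, then send the flagged samples for sizing as proposed.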